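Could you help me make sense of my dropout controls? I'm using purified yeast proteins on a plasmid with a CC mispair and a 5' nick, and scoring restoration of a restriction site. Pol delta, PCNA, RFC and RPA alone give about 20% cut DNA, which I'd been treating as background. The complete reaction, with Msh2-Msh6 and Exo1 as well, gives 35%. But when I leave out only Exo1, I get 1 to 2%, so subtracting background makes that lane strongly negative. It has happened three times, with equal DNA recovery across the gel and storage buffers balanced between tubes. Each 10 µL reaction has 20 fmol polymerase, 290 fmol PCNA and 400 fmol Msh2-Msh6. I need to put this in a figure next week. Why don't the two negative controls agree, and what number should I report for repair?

Report 35% repair for the complete reaction, with both controls shown alongside and nothing subtracted. The controls disagree because Msh2-Msh6 suppresses the reaction that produces your 20%.

Pol delta with PCNA can extend from the 5' nick and displace the strand through the mispair, restoring the site without mismatch recognition. Msh2-Msh6 inhibits this through its interaction with PCNA, possibly by competing with the polymerase, and needn't bind the mispair to do so. A slight excess over PCNA trimer, like your 400 fmol against 290, nearly abolishes product until a nuclease is added. So your 1 to 2% is expected, and the 20% isn't a background you can subtract. The matched control is the one lacking only Exo1, so you can say that 33 to 34 percentage points depend on Exo1.

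Look at the product bands on your existing gels. Displacement leaves a flap that slows one fragment, so expect a shifted band in the polymerase control and two normal sizes in the complete reaction. If a lane has both forms, report total cut DNA and mature product separately.

Before making the figure, run a reaction lacking only Msh2-Msh6. Exo1 and Pol delta may restore the site quite well without it, so you need that lane before calling the repair Msh2-Msh6-dependent. If there's room, titrate Msh2-Msh6 from 0 to 400 fmol without Exo1, and repeat the top dose with three times the PCNA. Less Msh2-Msh6 or more PCNA should bring the displacement product back, confirming suppression.

Plot the three experiments as individual points with their mean, label the axis "restriction site restored (%)", and explain in the legend that the polymerase control reflects strand displacement, which Msh2-Msh6 suppresses.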